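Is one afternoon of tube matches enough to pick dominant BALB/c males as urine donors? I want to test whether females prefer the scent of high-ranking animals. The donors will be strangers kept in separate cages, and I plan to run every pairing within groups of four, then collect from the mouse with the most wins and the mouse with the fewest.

No, because even random matches produce a leader. Separately housed C57BL/6J male strangers show unstable ranks through a week of tube tests, and steadier ranks after resident-intruder encounters. Labs differ on this, evidence is limited, and it isn't established for BALB/c, so test your donors. Run two round robins daily for at least seven days. If a group's order won't hold for at least four round robins, withhold labels, try having each pair meet in both home cages, and retest. Collect urine from groups whose order does hold.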